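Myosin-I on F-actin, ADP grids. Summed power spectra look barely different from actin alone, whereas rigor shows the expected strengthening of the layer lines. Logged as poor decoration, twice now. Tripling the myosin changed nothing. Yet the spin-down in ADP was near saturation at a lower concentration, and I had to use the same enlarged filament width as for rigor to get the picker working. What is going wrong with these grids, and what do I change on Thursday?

Probably nothing is wrong with the decoration. Near-saturated pelleting, no response to more myosin and a filament as wide as in rigor all suggest that the heads are there. Layer lines report helical order as well as occupancy, so bound mass can contribute little. ADP swings the lever in several myosin-I isoforms, and a shifted or more mobile lever could change the intensities, as could more variable heads or filament twist.

Before Thursday, compare equal numbers of ADP, rigor and bare actin segments at similar defocus and ice thickness. Run 2D classification and plot density across the filament, which needs no helical order. Extra mass at the rigor radius means myosin is bound. Then refine from a low-pass filtered actin reference and classify without alignment, masking one myosin site. A solid motor with a fading lever indicates lever mobility, while separate bare and decorated classes indicate patchy binding that you can sort out computationally.

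If the heads are there, keep the recipe, return to the lower myosin concentration and collect, judging grids by class averages. Freeze a rigor control alongside, and amend those two log entries.

If the filaments really are bare, suspect ATP in the ADP. Treat the stock with hexokinase and glucose, and include Ap5A to block adenylate kinase. As a fallback, decorate in rigor and add 1 mM cleaned MgADP just before blotting.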